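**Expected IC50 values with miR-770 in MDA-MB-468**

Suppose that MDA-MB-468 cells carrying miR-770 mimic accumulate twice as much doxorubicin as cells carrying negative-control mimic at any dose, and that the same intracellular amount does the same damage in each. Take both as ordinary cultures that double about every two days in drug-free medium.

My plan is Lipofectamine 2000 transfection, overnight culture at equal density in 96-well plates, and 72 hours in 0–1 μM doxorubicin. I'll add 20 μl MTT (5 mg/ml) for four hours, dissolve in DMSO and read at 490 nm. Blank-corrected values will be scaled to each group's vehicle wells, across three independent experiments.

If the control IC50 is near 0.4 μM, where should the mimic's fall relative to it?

Let's follow one cell through the week. It takes up lipid and mimic, recovers, and settles overnight. Then doxorubicin starts diffusing in, binding DNA and trapping topoisomerase II. Over the next three days the cell arrests or dies according to the damage it accumulates. On our assumptions, a mimic cell bathed in 0.2 μM has the same experience as a control cell in 0.4 μM.

We should ask whether the mimic could change growth and so masquerade as a change in sensitivity. Faster-growing vehicle wells make the same arrest look like greater inhibition, and scaling to vehicle doesn't remove that. Here, though, both cultures double every two days, so both expand about 2.8-fold in 72 hours. Complete arrest alone would leave roughly 35% of the vehicle cell number in either group, so both can cross 50% on equal terms. We would need a substantial growth difference to fake or erase a twofold shift, and we have none.

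Is our cell still carrying the mimic when it matters? It divides only about twice between transfection and reading, and less once the drug takes hold. Mimics generally act for several days, and much of the decisive damage comes early, so fading should matter little.

Finally, our cell spends four hours reducing MTT. If it is arrested and enlarged, it may make extra formazan, but an equally damaged cell in the other group does the same. Doxorubicin also absorbs near 490 nm, but even 1 μM contributes only roughly 0.01 absorbance units, and most leaves with the medium before we add DMSO.

So we should expect the mimic's IC50 to be about half the control's, near 0.2 μM, with the curve shifted left twofold on a log dose axis. Our 0–1 μM range brackets both values.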